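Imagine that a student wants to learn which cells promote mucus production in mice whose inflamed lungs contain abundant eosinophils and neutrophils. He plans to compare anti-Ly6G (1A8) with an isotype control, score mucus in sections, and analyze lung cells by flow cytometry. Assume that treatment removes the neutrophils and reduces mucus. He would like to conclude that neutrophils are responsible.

Question 1. What might a quick conclusion get wrong?

It might give neutrophils credit for the work of eosinophils. In certain eosinophil-rich lungs, 1A8 lowers both, and showing that neutrophils are absent cannot reveal whether that has occurred here.

Question 2. How should he find out?

He should compare absolute eosinophil counts between his two groups, selecting CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter and confirming them on cytospins. Ly6G must play no part in the gate, since eosinophils can carry it and injected antibody can mask it. If the counts are preserved, his conclusion is reasonable.

Question 3. What should he do if they fall?

He should test anti-CCR3 against its own isotype. It must leave neutrophils in place and deplete eosinophils at least as fully as 1A8, judged by 100 × (1 − treated count / isotype count). If mucus also declines, eosinophil loss could explain both results, and his first follow-up is 1A8 versus isotype in mice lacking eosinophils. If mucus is unaffected, he has support for a neutrophil contribution.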